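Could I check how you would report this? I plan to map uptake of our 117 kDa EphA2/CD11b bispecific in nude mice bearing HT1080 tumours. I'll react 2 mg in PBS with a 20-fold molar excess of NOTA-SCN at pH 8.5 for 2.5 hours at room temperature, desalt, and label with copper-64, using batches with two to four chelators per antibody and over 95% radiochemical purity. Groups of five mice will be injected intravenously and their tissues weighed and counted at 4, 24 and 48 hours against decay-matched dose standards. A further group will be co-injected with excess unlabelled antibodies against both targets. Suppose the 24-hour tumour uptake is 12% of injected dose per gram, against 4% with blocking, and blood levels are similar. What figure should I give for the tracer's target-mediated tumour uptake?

The unblocked 12% includes target binding plus tracer in tumour blood and tracer that has leaked into the interstitium and stayed there nonspecifically. The blocked group estimates that background. Similar blood levels matter, because blocking can release antibody from sinks such as CD11b-positive cells in spleen and marrow and change how much reaches the tumour. With comparable blood activity, subtracting one group from the other is reasonable.

I did pause over the conjugation, since NOTA-SCN reacts with accessible amines and could land in a binding site. But a protein of this size has very roughly 60 to 80 lysines, and you are modifying only two to four amines per molecule. Substantial inactivation would need an unusually reactive one at a binding site. More decisively, your unlabelled antibodies remove two thirds of the tumour signal, which a tracer that had lost its binding would not allow. Any partial loss of affinity is already part of the performance of this tracer, and that is what you are reporting. It doesn't alter the subtraction.

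So the calculation is 12 minus 4, and 8 out of 12 is about 67%. Because you block both targets together, the difference represents EphA2 and CD11b binding combined. Give both group means with their standard deviations, and calculate the standard error of the difference as the square root of (SD₁²/5 + SD₂²/5), assuming five mice in the blocked group too. A Welch confidence interval will suit those independent groups.

I would report **target-mediated tumour uptake of about 8% of injected dose per gram at 24 hours**, defined as the blockable component and amounting to roughly two thirds of the total (12% unblocked versus 4% blocked).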